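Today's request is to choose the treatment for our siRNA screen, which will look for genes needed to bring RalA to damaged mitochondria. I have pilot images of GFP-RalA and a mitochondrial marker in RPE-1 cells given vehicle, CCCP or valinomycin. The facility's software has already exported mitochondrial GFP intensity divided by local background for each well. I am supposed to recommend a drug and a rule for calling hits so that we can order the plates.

Both decisions depend on whether that ratio tracks recruitment. After CCCP, Ral tends to collect in puncta next to mitochondria. If local background means a surrounding ring, those puncta lower the ratio. I could reject a useful drug, or mistake a knockdown that blocks recruitment for one that enhances it. Switching to overlap would still leave the puncta uncounted.

So I will first inspect intensity profiles for each treatment. If the peaks coincide throughout, overlap will do. Otherwise, I will filter and threshold both channels in all wells, then count mitochondrial (m), RalA (p) and union (u) pixels in sliding windows. My readout will be the mean of min(m/p, p/m) × (m + p)/(2u) over windows holding both signals.

I will fix the window using pilot controls and choose the drug on fresh plates, because this index is only lightly validated. Hits must reproducibly reduce the drug-induced rise across reasonable thresholds, with depolarization intact. Knockdowns could also change mitochondrial clustering, so I will check their puncta distances against random positions in the same region.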